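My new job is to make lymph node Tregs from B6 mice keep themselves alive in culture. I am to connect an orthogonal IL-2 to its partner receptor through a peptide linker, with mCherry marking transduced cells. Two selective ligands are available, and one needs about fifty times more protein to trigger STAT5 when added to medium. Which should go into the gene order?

I need both, each on the same several linkers, because tethering can reverse their order of merit. A potent fusion can even raise phospho-STAT5 yet barely support cells. So I'll withdraw cytokine from mixed transduced and untransduced cultures and calculate the mCherry-positive fraction on day five over that on day one.

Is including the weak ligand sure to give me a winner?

No. The reversal is known for one ligand pair, and its cause is unexplained. I'll order both series and keep whichever construct enriches best without raising phospho-STAT5 in mCherry-negative neighbors.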